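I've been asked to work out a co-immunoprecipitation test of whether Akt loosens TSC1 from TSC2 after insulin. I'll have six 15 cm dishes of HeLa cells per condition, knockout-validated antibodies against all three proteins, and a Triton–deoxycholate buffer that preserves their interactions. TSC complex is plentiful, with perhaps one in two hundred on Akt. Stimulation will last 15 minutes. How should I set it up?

Most people would worry first about antibody specificity, but the knockout validation covers that.

What bothers me more is that I'm seeking a local event within a large stock of identical-looking material. Any assay of the whole stock scales the event down by its share. I remember that a drug releasing carbon monoxide can work in mice without measurably raising the gas in an organ, probably because the natural supply swamps the addition.

My natural supply is all the complex that Akt isn't holding. With either subunit as bait, even complete separation of the bound complexes would move the signal by half a percent. I'd write "no effect" whether or not Akt did anything.

So I'll pull down Akt itself and measure the ratio of the subunits it brings along. I need an antibody to total Akt, phosphatase inhibitors, and milligrams of lysate, because recovery will be low. I'll include an IgG control, check that inputs are steady, and expose the eluates separately. From the Akt, TSC2 and TSC1 bands I'll calculate two ratios. TSC2/Akt will tell me whether the amount bound has changed, and if that holds steady, a drop in TSC1/TSC2 will indicate that the bound complexes differ in composition.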